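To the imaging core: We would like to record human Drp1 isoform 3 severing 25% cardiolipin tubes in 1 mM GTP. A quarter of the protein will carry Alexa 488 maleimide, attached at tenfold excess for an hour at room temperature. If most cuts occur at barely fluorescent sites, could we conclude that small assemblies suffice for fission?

That inference treats the marked molecules as a fair sample of the working ones. If marking disables a protein, its unmarked neighbors can carry on unseen, and the reaction looks healthy.

Here a dim site could be a large scaffold built mostly from your unlabeled three quarters, so you would underestimate the size needed for fission.

Your labeling recipe can essentially eliminate Drp1's lipid-stimulated GTPase activity, and sometimes binding. Labs' results differ, so test the conjugate alone before booking. It should stay on tubes after ten minutes' incubation and a wash, and hydrolyze GTP clearly faster with cardiolipin liposomes than without. Run wild type alongside. If it fails, try C-terminal mEGFP. That also impairs Drp1, so require the same two results before mixing it 1:1 with unlabeled protein.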